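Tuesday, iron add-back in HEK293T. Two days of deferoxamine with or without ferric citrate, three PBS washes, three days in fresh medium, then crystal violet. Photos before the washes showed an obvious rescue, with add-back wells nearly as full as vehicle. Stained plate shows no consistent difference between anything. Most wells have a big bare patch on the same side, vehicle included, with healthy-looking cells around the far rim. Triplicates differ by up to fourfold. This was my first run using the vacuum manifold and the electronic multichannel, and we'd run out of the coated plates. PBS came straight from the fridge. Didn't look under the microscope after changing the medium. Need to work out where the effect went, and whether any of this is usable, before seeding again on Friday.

I most likely washed the cells off. Same-side bare patches, vehicle included, point to the dispensing jet or aspirator, helped by cold PBS and uncoated plastic. The stain is unusable, but the photos support a rescue and I can measure confluence from them.

For Friday:

1. I'll coat with poly-D-lysine (50 µg/ml, one hour, then rinse).
2. I'll wash once with warm medium, pipetting slowly down the wall and removing it by hand.
3. I'll fix before any rinsing at staining, and check under the microscope after each change.

Before then, I'll try spare wells with the manifold alone, multichannel alone and hand pipetting to find the culprit. If gentle handling still strips cells, I'll read at 48 hours with CellTiter-Glo, which needs no washes.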